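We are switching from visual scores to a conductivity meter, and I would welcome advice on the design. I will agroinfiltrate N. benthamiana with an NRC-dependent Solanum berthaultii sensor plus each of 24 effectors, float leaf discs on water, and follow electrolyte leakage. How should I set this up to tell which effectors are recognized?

Most people would use wild-type leaves, subtract the sensor-only reading, and weaken the promoter if that reading were high. However, a transferred sensor can trigger the host's NRCs by itself, sometimes even at reduced expression. Discs that are already dying leave little additional leakage to measure, and subtraction cannot recover it.

Compare sensor-only and empty-vector discs from wild-type and nrc2/3/4 plants. If the sensor raises conductivity only in wild type, work in the knockout and supply a replacement helper. If it is quiet and functional in wild type, stay there.

To choose the replacement, express S. berthaultii NRCs from 35S in the knockout, alone and with your sensor. Select one that leaves conductivity at baseline in both cases, which not every donor helper will. It must also give strong leakage with a known compatible sensor and effector.

Now infiltrate sensor, selected helper and individual effectors together, starting at OD600 0.2. Use the known pair plus helper to set the sampling window, and sensor plus helper as baseline. A real hit loses its signal when an unrelated sensor replaces yours.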